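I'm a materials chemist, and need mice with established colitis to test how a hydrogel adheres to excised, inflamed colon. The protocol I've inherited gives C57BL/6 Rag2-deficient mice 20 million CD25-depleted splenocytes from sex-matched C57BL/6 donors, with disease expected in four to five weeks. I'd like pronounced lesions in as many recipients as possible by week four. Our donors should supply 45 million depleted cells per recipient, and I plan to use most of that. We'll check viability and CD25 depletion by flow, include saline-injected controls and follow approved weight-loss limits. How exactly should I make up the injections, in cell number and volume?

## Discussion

The aim is inflamed colon by week four, and the spare cells make it tempting to inject about 40 million. That assumes more donor cells give more disease. But this colitis depends on a small fraction of T cells expanding vigorously against gut microbes in an empty host, so the number injected need not predict the number doing damage.

What would doubling change? More T cells would compete for cytokines and antigen, which restrains the expansion of each. CD25 depletion also leaves behind Foxp3-positive regulatory cells that express little or no CD25, and these can regain it and expand after transfer. Their proportion would stay the same, but a larger founding population in a more quickly filled host could establish control sooner. I therefore see a real risk that 40 million gives milder or later colitis.

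Would the checks catch that? Flow would reveal dead cells or poor depletion, so those worry me little, but it would pass a preparation containing CD25-negative regulators. Saline controls say nothing about which dose is better, and weight limits guard against excessive disease. The first clear sign could be healthy colons on the day of the adhesion test. I can't be sure that suppression sets in by 40 million, but only the inherited dose comes with an expected time course, so I would keep it.

Resuspend the washed, strained cells in cold sterile PBS at 100 million viable cells per mL and give each mouse 200 µL, which is 20 million cells. For ten mice, that means 240 million cells in 2.4 mL, allowing for syringe losses. Mix gently before each draw and inject promptly by the protocol's route, intraperitoneally if the choice is open. Since week four is the early end of the window, put the surplus into extra recipients if your approval allows.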